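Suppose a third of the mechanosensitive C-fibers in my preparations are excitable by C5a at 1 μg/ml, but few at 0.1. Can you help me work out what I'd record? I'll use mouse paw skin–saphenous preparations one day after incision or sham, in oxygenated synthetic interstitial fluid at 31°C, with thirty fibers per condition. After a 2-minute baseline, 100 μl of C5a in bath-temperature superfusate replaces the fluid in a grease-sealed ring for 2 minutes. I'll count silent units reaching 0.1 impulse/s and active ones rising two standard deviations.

Your higher dose is roughly 100 nM C5a and the lower roughly 10 nM. The sealed ring keeps it from being washed away, and with the usual application to the exposed dermal side, a protein this small should reach many endings over tens of seconds. A silent unit needs twelve spikes in two minutes to qualify, so very weak or late responses may be missed, but sustained firing should count.

Replacing the fluid could itself excite a mechanosensitive ending. However, the vehicle is the same superfusate at the same temperature, so there is little thermal or osmotic stimulus, and gentle exchange should cause at most a few spikes at the moment of pipetting. To mimic your effect, it would need to push about ten of thirty fibers over the criterion. It would also do so equally at 0.1 μg/ml, so a low response rate at that dose puts a ceiling on the artefact.

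Spontaneously active fibers, which will be commoner after incision, could also cross two standard deviations through an ordinary burst. If you apply the criterion to the mean rate over the exposure, that should add only an occasional unit, and again it would appear at both doses.

I would expect about ten of thirty fibers to meet your criteria at 1 μg/ml, with roughly five to fifteen being ordinary sampling variation, and perhaps zero to three at 0.1 μg/ml. Responders will probably appear as silent units beginning a low, irregular discharge after a short delay, or as active units increasing their rate, while most fibers remain unchanged. Incised skin should show more baseline activity, but your premise does not imply a larger responding fraction than in sham skin. The protocol should recover the concentration dependence as planned.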